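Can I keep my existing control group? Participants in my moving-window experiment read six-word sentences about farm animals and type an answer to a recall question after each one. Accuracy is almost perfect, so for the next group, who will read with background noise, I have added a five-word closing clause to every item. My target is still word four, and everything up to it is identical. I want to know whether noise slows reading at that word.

No, run a new quiet group on the eleven-word items, randomizing people between quiet and noise. With this display, longer sentences can cut times on unchanged words by roughly 25%, even when the addition comes later. Making recall harder does not guarantee more careful reading. Against your old controls, that speedup could cancel or reverse a real noise cost, so total length must match whichever word you analyze.

The size is only a provisional estimate. To check it in your materials, randomize a third group to the six-word items in quiet.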